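When detection depends on sequence, a measurement can repeat perfectly while leaving out much of its target.

Consider counting gene copies by PCR. A copy with a variant at the primer site may never amplify, so every replicate agrees on a number that is one too small.

Or consider cloning a plant's transcripts. One form can dominate each attempt despite being the minority in the tissue, probably because its untranslated leader amplifies more easily. Agreement among repeats exposes neither error.

**Exercise**

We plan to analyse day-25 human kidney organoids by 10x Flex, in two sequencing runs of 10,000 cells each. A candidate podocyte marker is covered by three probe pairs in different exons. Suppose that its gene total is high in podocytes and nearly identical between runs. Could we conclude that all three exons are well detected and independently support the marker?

**Solution**

The probes stand where the primers stood, and the second run simply reuses them. Two could be almost silent on both occasions. We would then credit three exons with evidence from one, while the total understated what three effective probes would give.

The total cannot support that claim. Even for abundant genes, Flex probes can differ by a factor exceeding a hundred. From the little evidence available, expect around 30% to deliver less than a fifth of their gene's best. Nor would a weak probe prove its exon absent, since hybridisation, ligation and accessibility are also possible explanations.

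Calculate each probe's mean across real cells from both runs, including zeros. Consider dropping those below 0.2 of the highest and averaging the remainder, with one shared list. Compare this unproven adjustment with the sum, confirm that the dominant probe marks podocytes, and report how many probes actually contribute.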